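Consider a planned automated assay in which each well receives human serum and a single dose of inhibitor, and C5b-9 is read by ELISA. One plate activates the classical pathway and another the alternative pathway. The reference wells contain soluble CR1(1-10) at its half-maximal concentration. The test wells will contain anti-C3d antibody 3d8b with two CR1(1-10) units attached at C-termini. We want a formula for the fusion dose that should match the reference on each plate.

First, titrate both proteins in each pathway, with matched serum conditions within each assay and concentrations in moles of intact protein.

Each curve crosses half inhibition at its IC50. Define R = IC50(monomer) / IC50(fusion). The dose matching the reference is then IC50(monomer) / R.

If the two units were fully active and independent, each fusion molecule would count as two monomers, and R would be 2 on both plates. In human serum, however, these fusions give an alternative-pathway R of roughly 6 to 12. Their classical inhibition is potent but shows no such large gain. R therefore cannot be treated as a constant of the molecule, nor can the classical R be assumed to equal 2.

Where does the excess come from? The likely source is avidity, as two linked units engage C3b, the foundation of alternative convertases, though the scaffold or C3d binding might supply some. No mechanism enters the formula, so the choice of dose need not wait for one.

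Compare your two R values, and start by trying IC50(monomer) / R separately for each plate.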